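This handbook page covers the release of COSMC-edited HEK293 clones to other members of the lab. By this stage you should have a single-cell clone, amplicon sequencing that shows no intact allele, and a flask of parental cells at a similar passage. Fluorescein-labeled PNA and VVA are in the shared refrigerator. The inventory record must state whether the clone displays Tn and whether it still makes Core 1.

1. Run a C1GALT1-knockout HEK293 control beside the clone and parent. Sequencing cannot settle Core 1 status, because the supposed pseudogene COSMC2 seems to keep a little C1GALT1 working without COSMC. Removing the enzyme shows what true background looks like.
2. Digest all three with neuraminidase before staining, since sialic acid masks Core 1. Use VVA to confirm Tn and PNA to assess Core 1.
3. Add no-lectin and sugar-competition tubes to check autofluorescence and carbohydrate dependence.
4. Acquire by flow cytometry with dim cells on scale. Rare bright cells suggest parental contamination, while a small shift of the whole peak above the synthase knockout probably means residual Core 1.
5. Record (clone − C1GALT1 knockout) / (parent − C1GALT1 knockout) using median PNA fluorescence. This expresses lectin binding and does not count glycans.
6. Before attributing a shift to COSMC2, delete it with gene-specific guides and see whether the shift disappears. The mechanism has only lectin evidence behind it.
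7. Enter weakly positive clones as "Core 1 strongly reduced". Give anyone who needs complete absence a verified C1GALT1 knockout.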